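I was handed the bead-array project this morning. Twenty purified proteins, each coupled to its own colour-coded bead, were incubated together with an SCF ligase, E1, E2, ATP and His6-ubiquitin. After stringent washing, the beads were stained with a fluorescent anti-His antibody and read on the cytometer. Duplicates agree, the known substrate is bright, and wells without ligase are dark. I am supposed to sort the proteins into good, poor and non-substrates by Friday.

What does a dim bead tell me? Only that little His6-ubiquitin was detected on it. That tag can hinder modification of one protein and leave another untouched, even in the same well. The bright control therefore cannot vouch for its neighbours, and sorting by fluorescence could bury a good substrate.

I can report the ligase-dependent hits now. The rest stay unresolved.

Anti-His cannot see untagged ubiquitin, so I need solution reactions and substrate antibodies. First I'll give the dim proteins and one bright protein equal concentrations of tagged or untagged ubiquitin, keeping the E2 and everything else constant. Selective recovery means the array was biased. Similar gains throughout suggest a general tag or stock problem. No gain sends me to E2 choice, folding, binding and priming modifications.

For the final categories, all twenty need untagged time courses. I'll measure the unsaturated, unmodified band U, calculate 1 − U(t)/U(0), and compare initial ligase-dependent rates.

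The evidence is too thin to predict how many will move, if any, so I have to test.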